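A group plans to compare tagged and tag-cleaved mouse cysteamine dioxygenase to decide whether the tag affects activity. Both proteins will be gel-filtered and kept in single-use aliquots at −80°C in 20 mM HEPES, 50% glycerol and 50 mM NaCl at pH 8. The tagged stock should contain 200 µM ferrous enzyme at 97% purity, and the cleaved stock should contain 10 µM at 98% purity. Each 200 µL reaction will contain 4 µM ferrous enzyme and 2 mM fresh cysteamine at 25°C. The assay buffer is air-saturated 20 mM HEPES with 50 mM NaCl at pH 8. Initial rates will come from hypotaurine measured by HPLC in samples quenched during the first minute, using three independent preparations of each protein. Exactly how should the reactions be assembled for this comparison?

My first instinct is to dilute each stock to 4 µM, so I'll check what that delivers. The tagged reaction needs 4 × 200 / 200 = 4 µL of stock, while the cleaved needs 4 × 200 / 10 = 80 µL. Final glycerol would therefore be 50% × 4 / 200 = 1% versus 50% × 80 / 200 = 20%.

Other differences look minor. HEPES, salt and pH match, both concentrations refer to ferrous enzyme, and the purities are similar. Single-use aliquots equalize thawing, and fresh substrate with early sampling limits thiol oxidation.

I can't dismiss the glycerol, though. It is a customary stabilizer, but nothing here shows that this enzyme ignores it. At 20%, it changes viscosity and oxygen solubility and could alter catalysis. All three preparations could then reproduce a solvent effect that looked like a tag effect.

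Removing glycerol by buffer exchange risks losing protein or iron. Matching it takes only storage buffer, so I would do that.

For each tagged reaction, combine 4 µL of stock with 76 µL of storage buffer (20 mM HEPES, 50% glycerol, 50 mM NaCl, pH 8). For each cleaved reaction, use 80 µL of stock. Add 110 µL of air-saturated assay buffer to each, mix thoroughly, and equilibrate under air at 25°C for the same short time. Start with 10 µL of fresh 40 mM cysteamine in assay buffer at pH 8. The volume is 80 + 110 + 10 = 200 µL, and cysteamine is 40 × 10 / 200 = 2 mM. Quench at identical times within the first minute, assembling all three preparations of each protein this way.

Both forms now sit at 4 µM in 20% glycerol. I can't predict whether the tag matters, but I am confident that this fairly tests its effect in that solvent.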